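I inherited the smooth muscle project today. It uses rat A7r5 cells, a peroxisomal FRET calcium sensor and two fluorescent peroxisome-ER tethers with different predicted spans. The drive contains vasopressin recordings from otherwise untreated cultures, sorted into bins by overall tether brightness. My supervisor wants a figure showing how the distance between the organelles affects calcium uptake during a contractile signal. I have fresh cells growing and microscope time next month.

I could plot rise against predicted span, but that assumes the linker changes only distance. It might also change how much tether gets onto peroxisomes, or pull them toward the nucleus, where the ER could behave differently. The brightness bins control neither. These cultures also have their own ACBD5, so both constructs could look effective even if only one can substitute for it.

I therefore need both backgrounds. I will give control or ACBD5 siRNA 72 hours before recording. With 24 hours left, each background gets sensor plus the short tether, the long tether or a non-bridging control.

I will verify depletion on an immunoblot and look for faster peroxisome movement in movies taken at 50 ms intervals. Those movies must precede vasopressin, since stimulation may slow the organelles.

For every cell, I need the proportion of tether fluorescence on peroxisomes and their distance from the nucleus. I will rebuild the bins around peroxisomal tether signal and use only the range both constructs occupy.

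I will trigger store release with vasopressin in calcium-free buffer, wait for recovery, and restore 1 mM calcium to follow entry across the plasma membrane. I expect depletion to blunt the first response and mostly leave the second.

My table will list baseline, peak and peak minus the preceding baseline, because a lower starting ratio can enlarge a rise without raising the peak. Parallel dishes will carry a cytosolic sensor.

The key statistic is the interaction of tether with depletion, counting each independent transfection once. Then I will ask whether any difference remains at similar targeting and position.

The basis for this is a little HeLa work, and the matching is unvalidated, so I will pilot the dose and effect sizes. My figure can credit distance only if electron microscopy shows distinct gaps while targeting, position, contact extent and cytosolic responses agree. Until then, its axis gets construct names.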